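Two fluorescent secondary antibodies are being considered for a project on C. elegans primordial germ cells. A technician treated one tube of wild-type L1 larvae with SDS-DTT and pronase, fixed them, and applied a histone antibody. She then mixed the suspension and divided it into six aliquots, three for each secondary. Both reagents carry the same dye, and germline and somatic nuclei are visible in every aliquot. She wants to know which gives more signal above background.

Brightness reflects antigen abundance, antibody access, and detection efficiency. Access can differ between separately digested strains, because they may need very different pronase times. Such tubes must each be stopped when fragments and single cells increase.

Here, all six aliquots came from one digestion and were divided after fixation. Antigen and access are therefore the same on average, leaving detection as the systematic difference. Compare them as usual: image with identical settings, subtract background from nuclear intensity, average within each aliquot, and choose the secondary with the stronger signal.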